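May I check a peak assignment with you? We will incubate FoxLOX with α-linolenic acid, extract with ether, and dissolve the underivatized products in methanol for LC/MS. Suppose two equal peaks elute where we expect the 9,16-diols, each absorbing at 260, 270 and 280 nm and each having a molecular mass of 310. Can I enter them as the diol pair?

Yes. Methanol-handled extracts of this reaction do also contain an equal pair of 9-methoxy-16-hydroxy trienes, so the ratio and UV bands alone would leave the assignment open. However, those compounds weigh 324 as free acids, giving a calculated m/z of 323 in negative mode. Your mass of 310, corresponding to m/z 309, fits dihydroxyoctadecatrienoic acids and excludes the methoxy compounds. The triene spectrum also distinguishes your peaks from the 13-hydroperoxide of the same mass. This assignment needs no solvent experiment, so integrate both peaks and enter them as the 9,16-diols.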